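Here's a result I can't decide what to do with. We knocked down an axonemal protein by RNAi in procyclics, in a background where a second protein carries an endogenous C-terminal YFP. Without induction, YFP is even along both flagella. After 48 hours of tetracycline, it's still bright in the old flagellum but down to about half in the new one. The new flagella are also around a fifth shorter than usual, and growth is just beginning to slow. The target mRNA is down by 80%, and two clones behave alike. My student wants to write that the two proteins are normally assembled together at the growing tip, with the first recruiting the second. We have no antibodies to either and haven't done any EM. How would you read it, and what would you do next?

The second protein appears to depend on the first for normal accumulation, but that doesn't establish recruitment or assembly at the tip. The first could provide a docking site, stabilise or transport the second, or simply be needed to build a sound axoneme. I'd write that "depletion reduced the YFP signal in new flagella and shortened them".

Incorporation might also just be delayed. After four or five doublings, most old flagella were themselves built during induction, so their brightness suggests either catching up or late protein depletion.

Start with a time course at 0, 24, 48 and 72 hours, measuring background-subtracted YFP per micron in cells matched by division stage. Old flagella that stay bright favour catching up. Tag the target with fast-maturing mScarlet-I to follow its loss, and blot whole-cell, soluble and cytoskeletal fractions with anti-GFP. Lower total YFP suggests instability, whereas more soluble YFP suggests failed delivery or docking. An unrelated axonemal marker will test for general damage, and I'd do EM if that drops too.

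To pursue your student's model, first check that uninduced flagella are still equally bright with the YFP at the N-terminus and the native 3' UTR intact. C-terminal tagging can sometimes make a late protein enter growing flagella, possibly by replacing that UTR or disturbing interactions. If the lines agree, use a short pulse of inducible tagged protein to see where each incorporates, then reciprocal RNAi and proximity labelling to test dependence and association.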